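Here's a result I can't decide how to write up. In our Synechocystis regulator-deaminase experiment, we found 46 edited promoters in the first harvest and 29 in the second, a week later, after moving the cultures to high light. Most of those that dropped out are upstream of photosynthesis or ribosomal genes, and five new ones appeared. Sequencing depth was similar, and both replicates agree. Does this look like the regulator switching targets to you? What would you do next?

Not yet. My bet is selection, because edits persist after binding stops, and those impairing photosynthesis or ribosomal promoters could be costly in high light. The extra week alone might also lower editing, even with continued induction, if edited cells are outgrown. The five new sites might reflect new binding or enrichment of rare, existing edits.

1. Compare raw allele frequencies at all 51 promoters in both harvests, since apparent losses and gains may just cross your calling threshold. Check the five by deep amplicon sequencing.
2. Grow edited cultures at both light levels for similar numbers of generations, with the editor off or removed. Losses in both would suggest a general growth cost, and losses only in high light a light-dependent one.
3. Test switching by inducing fresh cultures after acclimation to each light level, with deaminase-only controls. Follow a few targets at 12, 24, 48 and 96 hours and harvest near the peak, since later samples may show less editing. Use ChIP-qPCR if your editor isn't inducible.

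For now, write that "the profile of edited promoters changed after a week in high light."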